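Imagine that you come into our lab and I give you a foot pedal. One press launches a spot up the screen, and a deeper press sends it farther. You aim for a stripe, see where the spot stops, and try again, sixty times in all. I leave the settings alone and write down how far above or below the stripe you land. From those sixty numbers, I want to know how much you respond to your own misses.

Your first presses mostly show you learning my pedal. Include those big, one-sided misses, and your correction rate comes out too low. So I work backward. I take your last ten errors and calculate a robust mean with its 95% confidence interval. I add one earlier press and recalculate, all the way to the beginning. I keep the window with the narrowest interval, checking that it looks flat and near zero. Only there do I robustly regress error change on current error, with an intercept. Minus that slope is your correction index.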